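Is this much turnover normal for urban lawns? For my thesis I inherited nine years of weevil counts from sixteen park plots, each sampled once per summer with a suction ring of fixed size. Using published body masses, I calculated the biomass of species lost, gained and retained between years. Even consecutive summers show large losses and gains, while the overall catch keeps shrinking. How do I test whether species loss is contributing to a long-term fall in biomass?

Even two samples taken on the same day would show turnover, so first find out what zero years of change looks like. You can approximate that by dividing each catch in two.

Given N weevils, choose a Poisson-distributed number with mean N/2 and move that many random individuals into A, leaving B. Redraw if either is empty. Run your partition between them both ways, then redo your between-year calculations on those same halves, keeping A with A and B with B.

Fit each component against years elapsed, with the within-catch values at zero and random effects for plot, starting year and comparison year. Use several starting years, and take the median and central 95% from 1,000 random subsets containing each plot-year at most once. Losses growing beyond their zero-year level without matching gains would support your idea.

Don't get your baseline by permuting individuals between years. That preserves your shrinking totals, so subtracting it discards real decline.

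Halves are not widely validated and may understate noise in patchy weevils, so compare them with side-by-side samples if possible.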